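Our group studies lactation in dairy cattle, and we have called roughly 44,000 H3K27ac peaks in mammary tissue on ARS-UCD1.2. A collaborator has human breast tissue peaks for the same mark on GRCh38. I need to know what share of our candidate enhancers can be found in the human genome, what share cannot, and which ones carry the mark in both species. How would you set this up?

Most people would first try liftOver, loosen its settings, and treat whatever remains as missing from human. However, loosening only helps where the chains already cover part of a peak. A separately constructed alignment chooses different anchors and discards different matches, so it can place many regions that the chains omit, even when its overall success rate is no higher.

Start by obtaining both the cattle-to-human chains and the Ensembl EPO mammalian alignment. EPO is useful because it was not derived from those chains. Check which assemblies your release contains, and bring your coordinates into line with them.

Next, send the full peak list through each source. For liftOver, use minMatch=0.1. For EPO, count a success whenever one or more bases of the peak sit opposite a human base, with gaps not counting.

Then merge the results, which is the step that matters most. One success is enough to make an enhancer alignable. With N peaks, A placed by liftOver, B by EPO, and C by both, the share to report as "not alignable by either method" is 1 − (A + B − C)/N. Intersect the mapped regions with your collaborator's peaks to identify conserved marking, and keep unmarked but alignable regions in their own category.

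Merging admits the errors of both sources, so finish with checks. Count the peaks found by both, liftOver only, EPO only, and neither. See whether doubly placed peaks land at the same locus, and whether a sample of singly placed ones retain the order of their neighboring genes. Rerun the analysis demanding more aligned bases.

At human-to-mouse distances, a second source may recover around half of the failures, but that estimate has little support and may not carry over to cattle. Your four counts will show the actual gain. Should EPO prove unavailable, describe the failures as "not mapped by liftOver," a likely overcount of non-alignable enhancers.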